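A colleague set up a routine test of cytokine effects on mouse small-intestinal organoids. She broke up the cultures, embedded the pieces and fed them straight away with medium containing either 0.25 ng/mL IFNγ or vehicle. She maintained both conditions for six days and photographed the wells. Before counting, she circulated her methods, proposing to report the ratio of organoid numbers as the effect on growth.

That ratio could make a tolerated dose look toxic. Newly broken fragments establish poorly in IFNγ at a concentration they tolerate 90 minutes later. Vehicle wells never experience this combination of injury and cytokine, so they cannot correct for it.

She should repeat the experiment with cytokine-free medium in every well for at least 90 minutes, or conveniently 24 hours, and count organoids before dosing. She should also withdraw IFNγ after about four days, because five can deplete stem cells. On day 6, number will mainly report survival and area will report growth.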